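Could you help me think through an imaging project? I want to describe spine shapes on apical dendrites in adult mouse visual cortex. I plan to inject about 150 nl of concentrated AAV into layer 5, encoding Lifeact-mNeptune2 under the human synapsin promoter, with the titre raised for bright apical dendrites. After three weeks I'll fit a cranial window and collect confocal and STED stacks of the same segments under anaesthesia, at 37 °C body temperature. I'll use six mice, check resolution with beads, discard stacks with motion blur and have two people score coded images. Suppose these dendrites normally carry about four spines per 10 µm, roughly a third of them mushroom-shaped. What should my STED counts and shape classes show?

Lifeact is a short peptide that binds filamentous actin, so it shows you the spine's cytoskeleton by attaching to the structure that determines spine shape. At low levels it occupies few binding sites and is usually well tolerated. At high levels it competes with cofilin and other actin-binding proteins, altering filament turnover and organisation. Spines depend on that turnover to form, enlarge and persist.

Could your expression be high enough to matter? I think so. You are injecting concentrated virus, deliberately raising the titre and allowing three weeks of expression, while spine actin turns over in minutes and spines remodel over hours to days. You will also tend to choose the brightest dendrites for STED, which carry the most Lifeact.

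I therefore wouldn't expect your images to reliably reproduce four spines per 10 µm with a third mushroom-shaped. The bright dendrites are likely to include abnormal ones, plausibly with fewer or misshapen spines and actin clumps or bundles in the shaft. The size and direction of the shift in each shape class can't be predicted from the design. STED will resolve necks and heads better than confocal, but both will be imaging the same altered cells. Beads, motion rejection and coded scoring cannot reveal this bias, and all six mice would share it.

If spine shape is your aim, use a cytosolic or membrane-targeted fluorescent protein suited to your STED laser. If you need actin, first run a dilution series, including a shorter expression time, and compare density, head width and neck length with dendrites carrying only a fill. Use the same fill to measure shape in both groups, and check whether the measurements vary with Lifeact brightness. Then use the lowest expression that gives adequate images and matches the fill-only controls.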